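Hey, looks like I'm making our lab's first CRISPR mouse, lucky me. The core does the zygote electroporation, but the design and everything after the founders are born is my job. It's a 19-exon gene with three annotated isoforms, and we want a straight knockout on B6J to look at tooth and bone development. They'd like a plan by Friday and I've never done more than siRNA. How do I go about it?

I'd delete an early exon shared by all three isoforms, choosing one whose coding length isn't divisible by three, so its loss causes a frameshift. First check MGI and IMPC for existing mice and lethality, which could favour a floxed allele. If you find a gene trap, prefer a deletion unless it's a verified null, since splicing around the cassette can leave enough function to hide defects.

- Use CRISPOR to pick two guides per flanking intron, at least 100 bp from the exon, and request Cas9 protein and B6J zygotes.
- Screen founders with flanking and internal PCRs, then sequence the junctions.
- Breed two or three founders to B6J and sequence the F1s, since founders are often mosaic.
- Backcross again, intercross, and confirm loss of RNA and protein, using a validated antibody.
- Compare sex-matched littermates by micro-CT and histology.

Allow about a year, and provide soft food at weaning, since poor feeding from bad teeth can mimic a bone phenotype.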